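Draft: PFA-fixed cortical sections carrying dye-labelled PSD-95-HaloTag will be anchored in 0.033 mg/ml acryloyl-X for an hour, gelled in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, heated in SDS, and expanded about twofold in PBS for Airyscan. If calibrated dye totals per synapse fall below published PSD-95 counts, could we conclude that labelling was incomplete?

Comments: A disruptive treatment comes between labelling and counting. When a label is held only through a carrier, disturbing the carrier can remove both. Here the dye is covalently bound to its tag, but hot SDS may free the protein from the gel. Any such loss, whose size is unknown, would pass for poor labelling.

This gel needs no softening, since intact sections reach only about twofold in pure water. Labs report mixed results in water, including cracking with another recipe, so revise as follows.

1. Keep the anchoring and gel, and omit SDS and heating after polymerization.
2. Trim one gelled section and wash it three times, an hour each, in pure water.
3. Before expanding the rest, inspect it for cracks and distortion, and compare landmark distances and summed, background-subtracted fluorescence with pre-expansion images.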